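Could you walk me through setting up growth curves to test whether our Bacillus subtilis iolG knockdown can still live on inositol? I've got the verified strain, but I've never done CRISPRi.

Compare your knockdown with a nontargeting guide strain on inositol and on glucose, each with and without inducer. CRISPRi blocks new transcription but leaves existing enzyme intact, so the key is to induce before the cells meet inositol.

Use a defined medium such as M9 with trace elements and 0.3% myo-inositol or glucose. Add tryptophan at 50 µg/mL if your strain is a trpC2 derivative of 168, and omit casamino acids, glutamate and citrate, which can support background growth. Check which inducer your dCas9 needs. Typical full doses are 1 mM IPTG or 1% xylose. Include wells with inducer but no other carbon source, particularly with xylose, and remember that glucose can dampen xylose induction.

Start three colonies per strain in LB, then dilute into glucose minimal medium with and without inducer. Grow for five or six doublings to an OD600 of about 0.5, avoiding stationary phase because it makes lags erratic. Wash twice in warm, carbon-free medium and inoculate promptly at OD600 0.02, keeping each culture's inducer condition. Use 150 µL per well in a 96-well plate, include medium blanks, and fill the outer wells with water. Shake at 37 °C and read every 15 minutes for 24 to 48 hours. Flasks sampled hourly also work, and are better if cells clump.

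Subtract the blanks and compare growth rates from the straight part of a plot of ln(OD) against time, along with lag and final density. If the induced knockdown grows normally on glucose but stays near the no-carbon baseline on inositol, while the control grows on both, it cannot live on inositol under that repression.

Slow growth is also plausible, since knockdowns leave some enzyme. If growth looks normal, check repression by RT-qPCR and try another guide. If it takes off late, retest those cells for escape mutations. CRISPRi also represses downstream iol genes, so attributing the defect specifically to iolG needs guide-resistant complementation or a nonpolar deletion.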